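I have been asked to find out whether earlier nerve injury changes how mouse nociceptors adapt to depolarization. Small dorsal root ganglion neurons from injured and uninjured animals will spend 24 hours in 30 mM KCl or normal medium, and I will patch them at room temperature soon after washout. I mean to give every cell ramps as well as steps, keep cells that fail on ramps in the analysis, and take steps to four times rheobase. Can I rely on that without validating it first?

Yes. In small mouse neurons under these conditions, KCl raises ramp rheobase and reduces firing to strong steps, and my plan captures both. A pilot would be needed only if I wanted to shorten it. Step rheobase mostly shows no clear shift, so with that alone I could end up with no adaptation to compare between animals.

From −60 mV, I'll apply 1 s ramps and 1 s steps in 10 pA increments up to 1 nA, then count spikes at one, two, three and four times each cell's step rheobase.

The ramp failures need the most care, since I should expect them in about half the treated cells from uninjured mice. I'll confirm that they spike to steps and report their fraction. I'll compare ramp rheobase with them scored as 1 nA, which makes the size of the rise depend on that limit, and again with responders only.

Whether injured neurons adapt similarly is the open question, so they need their own normal-medium controls. I'll start the full protocol in all four groups.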